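How can a working enzyme fail an activity test? AirID attaches biotin to nearby proteins, and enzymes of its kind are often checked by looking for biotin on the enzyme itself. Unfused AirID gives no detectable band, possibly because it offers no accessible lysines, although it labels a suitable substrate.

A nuclease in fission yeast is often judged by how many cells it kills. If it cuts near a dispensable chromosome end, however, the DNA erodes to a repeat, which recombines to supply a new end. Nearly every cell survives efficient cutting.

Both tests demand an additional event, and both understate activity when that event fails to follow.

**Exercise**

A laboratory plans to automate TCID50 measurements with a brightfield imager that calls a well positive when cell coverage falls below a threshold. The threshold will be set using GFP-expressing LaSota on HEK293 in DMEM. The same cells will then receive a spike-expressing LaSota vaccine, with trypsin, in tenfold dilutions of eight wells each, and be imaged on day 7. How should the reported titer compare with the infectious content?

**Solution**

Infection takes the place of catalysis, and loss of coverage takes the place of the band or the dead yeast. Expect a low result. The vaccine may cause only isolated rounding on HEK293, which would leave coverage almost intact. Four missed wells would cost 0.5 log10, about threefold, and could fail a good batch. The imager's actual shortfall has to be measured.

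Lowering the bar for a positive is unlikely to rescue so faint a change, and a GFP calibration cannot establish visibility for another construct. Move to adherent Vero, seeded at 15,000 cells per well in serum-free VP-SFM with glutamine, and infect with 1 µg/mL TPCK-trypsin present. Score aggregates and monolayer disruption by eye on days 4 and 7, and accept the imager only if it reproduces those calls with the vaccine itself.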